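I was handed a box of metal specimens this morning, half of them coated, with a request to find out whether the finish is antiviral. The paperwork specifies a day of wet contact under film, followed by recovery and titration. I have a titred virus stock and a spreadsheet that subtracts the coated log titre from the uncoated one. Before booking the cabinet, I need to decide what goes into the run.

What would a zero in that spreadsheet tell me? Both surfaces might be active. Stainless-steel filter alone can lower recoverable OC43 coronavirus over ten-thousandfold in a wet day, although I can't assume that for my materials.

So I'll add three identically treated plastic dishes and wash some bare specimens immediately. The fall from that baseline to plastic is ordinary decay, while the gap between plastic and incubated metal belongs to the substrate. If that gap is large, I'll repeat with uncovered drops dried for roughly three hours, trusting my subtraction once metal and plastic agree.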